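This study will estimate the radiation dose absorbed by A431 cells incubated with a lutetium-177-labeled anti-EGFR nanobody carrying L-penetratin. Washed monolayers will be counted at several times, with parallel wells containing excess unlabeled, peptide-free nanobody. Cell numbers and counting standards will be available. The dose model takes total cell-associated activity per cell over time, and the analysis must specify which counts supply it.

Activity held by a cell contributes dose whichever site holds it. The unblocked wells will therefore supply the model's input.

The identity of the site matters when total minus blocked counts is interpreted as receptor binding. Peptide-free nanobody partly blocks the L-penetratin conjugate even on nominally EGFR-negative HEK293 monolayers, so that interpretation would call for verified receptor-free cells with and without blocker. This model asks for all cell-associated activity and assigns none of it to EGFR. Subtracting blocked wells or a negative line would remove activity that really irradiates the cells.

The analysis will follow the ordinary sequence.

1. Counts from unblocked wells will be corrected for counter background and converted to activity at the time of harvest, using the standards.
2. Activity will be divided by the number of cells per well.
3. Activity per cell will be integrated over time and entered into the dose model.

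Blocked wells will be tabulated separately, and the dose will be calculated from the full unblocked activity.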